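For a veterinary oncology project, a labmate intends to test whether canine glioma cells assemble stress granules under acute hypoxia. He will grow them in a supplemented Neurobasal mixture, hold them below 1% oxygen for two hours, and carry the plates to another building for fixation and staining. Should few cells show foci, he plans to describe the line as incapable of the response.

He should fix beside the chamber, and repeat any weak result in pyruvate-free DMEM before calling the line incapable. The human glioblastoma lines U3024 and U251 assemble granules in that medium within one to two hours below 1% oxygen, while Neurobasal may hold the response back. U251 granules also dissolve within 15–30 minutes once oxygen returns, so the walk could erase a positive result.

For dog cells, these conditions are a first attempt that needs checking. He can start by switching to serum-free, high-glucose DMEM with glutamine and no pyruvate an hour early, although that interval comes from U3024 and may not suit his line. He should then withdraw half the medium, flush with nitrogen for ten minutes, reflush at one hour and fix at two. The readout is the percentage of cells with cytoplasmic foci containing both TIAR and G3BP2. Switched cultures kept in air will show whether the new medium induces foci by itself.

The plan should go ahead with fixation moved to the chamber and the DMEM repeat written in.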